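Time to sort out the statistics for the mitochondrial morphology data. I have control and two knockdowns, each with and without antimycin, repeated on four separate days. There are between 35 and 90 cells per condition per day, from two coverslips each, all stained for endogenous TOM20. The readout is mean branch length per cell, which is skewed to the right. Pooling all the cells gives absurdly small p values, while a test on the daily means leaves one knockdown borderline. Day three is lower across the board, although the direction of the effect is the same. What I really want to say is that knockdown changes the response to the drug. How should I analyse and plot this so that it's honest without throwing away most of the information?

Fit a mixed model to log branch length and test the interaction between knockdown and antimycin. That asks directly whether knockdown changes the response, which a significant drug effect in one group but not another can't establish. Logging reduces the skew and makes the comparison one of fold changes.

In R, with lmerTest, use log(length) ~ knockdown * drug + day + (1 | day:knockdown:drug) + (1 | coverslip), giving every coverslip a unique ID. The day term absorbs the low third day, so keep those data. The first random term is essential, because it judges effects against their variation between experiments. If each day's knockdown was one transfection split between treatments, add (1 | day:knockdown) too.

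Then use emmeans for two planned contrasts, comparing the drug effect in each knockdown with that in control, with Kenward-Roger degrees of freedom and Holm correction. Transform back and report each ratio of fold changes with its 95% confidence interval. For example, if antimycin takes control to 0.5 of untreated and a knockdown to 0.8, the ratio is 1.6. Check the residuals, and whether untreated knockdown cells are already so fragmented that they have little room to respond.

If the model gives you trouble, average the logged values per coverslip, then per condition per day, and analyse those 24 means with knockdown, drug, their interaction and day as a block. The answer should be very similar. Averaging loses less than it seems, because cells sharpen each day's estimate but you still have four replicates. If your earlier test ignored day, blocking may help considerably. If that knockdown stays borderline, report its interval, and fix the number of any further repeats in advance.

Plot it as a SuperPlot on a log axis, with faint cells behind large daily means coloured by day, and lines joining each day's untreated and treated values. Beside it, show the four antimycin to untreated ratios for each group, since that panel displays your actual claim.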